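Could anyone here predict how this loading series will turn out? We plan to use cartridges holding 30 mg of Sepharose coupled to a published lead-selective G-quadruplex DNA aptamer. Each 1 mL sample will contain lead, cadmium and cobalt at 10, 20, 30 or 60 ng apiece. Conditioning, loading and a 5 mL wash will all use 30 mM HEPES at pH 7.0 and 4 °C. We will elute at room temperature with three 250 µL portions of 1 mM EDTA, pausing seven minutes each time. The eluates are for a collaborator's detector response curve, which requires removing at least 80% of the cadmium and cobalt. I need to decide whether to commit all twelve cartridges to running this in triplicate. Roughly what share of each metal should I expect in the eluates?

My first thought is that lead stays and the other two wash out. But selective folding around lead doesn't guarantee selective retention, because the DNA backbone also binds divalent cations.

Could capacity be the limit? The top load contains 60/207 = 0.29 nmol of lead, 60/112 = 0.54 nmol of cadmium and 60/59 = 1.0 nmol of cobalt. I don't know the coupling density, but a few nanomoles of aptamer would hold the lead while leaving plenty of phosphates for the others. I can't count on lead crowding them out.

Would the wash remove them? Cold HEPES has a pKa near 7.7, so the anionic fraction is about 1/(1 + 10^0.7) = 0.17, giving only 30 × 0.17 ≈ 5 mM counterion. That is weak competition, and HEPES barely complexes these metals.

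Five milliliters is still many bed volumes, so I need a sense of scale. Assuming 100 nmol of phosphate and a low-salt association constant of 10⁴ to 10⁵ L/mol, the retention volume would be 10⁻⁷ mol × 10⁴ to 10⁵ L/mol = 1 to 10 mL. That straddles your wash, and binding to guanines or the support could lengthen it. A bare Sepharose blank could look clean while the DNA cartridges retain all three metals.

Could elution discriminate instead? EDTA binds all three strongly, and 0.75 mL × 1 mM = 750 nmol is a large excess. With warming and pauses, it should release most of the lead, along with whatever cadmium and cobalt remain.

So I expect roughly 70 to 90% of the lead in the eluates, and perhaps 30 to 70% each of the cadmium and cobalt, with little trend across loads. Those ranges are judgments, and I put the chance of missing your removal requirement at about two in three.

I wouldn't commit all twelve yet. I would run two at 60 ng, one as written and one with 100 mM sodium nitrate in the wash to compete for the backbone, measuring all three metals in the flow-through, wash and eluate. Run the series only with a wash that retains lead and leaves no more than 20% of each competitor.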